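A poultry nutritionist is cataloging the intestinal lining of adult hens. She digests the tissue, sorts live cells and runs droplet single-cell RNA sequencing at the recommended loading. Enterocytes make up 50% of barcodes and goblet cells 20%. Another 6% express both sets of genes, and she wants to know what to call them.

Epithelial neighbors can remain joined through digestion and sorting, then share a barcode.

**Does proper loading exclude doublets?** No. Loading predicts only chance pairings, while attachment can raise estimates to around 30%.

**What should she do before choosing a name?** She should average the mean normalized enterocyte and goblet profiles, then correlate the mixed cluster with this blend and with each parent.

**What would justify removal as putative doublets?** The blend should fit best, reaching 0.99, and the cluster should have higher UMI and gene counts than both parents, no distinctive markers and concentrated DoubletFinder calls.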